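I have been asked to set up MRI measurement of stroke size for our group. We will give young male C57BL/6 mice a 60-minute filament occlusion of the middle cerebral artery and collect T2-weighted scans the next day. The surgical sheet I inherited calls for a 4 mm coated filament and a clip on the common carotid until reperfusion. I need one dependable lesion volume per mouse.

My scans would capture extra injury caused by that clip. In about half these mice, the posterior cerebral artery depends on carotid flow, so clipping can add hippocampal and thalamic infarcts, roughly doubling the lesion. I'll leave the common carotid open, entering through the external carotid stump. I'll also tie the pterygopalatine artery during occlusion to limit collateral flow, and use a 1.5 mm coating, because longer ones can block the posterior artery's origin. Laboratories disagree about this, so I'll check the hippocampus and thalamus on pilot scans.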